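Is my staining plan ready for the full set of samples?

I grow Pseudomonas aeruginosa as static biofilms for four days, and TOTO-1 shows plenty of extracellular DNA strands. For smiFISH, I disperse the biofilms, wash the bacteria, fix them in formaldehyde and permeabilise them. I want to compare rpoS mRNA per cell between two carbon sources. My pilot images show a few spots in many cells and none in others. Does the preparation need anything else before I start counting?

Your target is inside washed, permeabilised cells, so your usual preparation is appropriate.

Biofilm FISH needs an extra step when the target is RNA on extracellular DNA fibres. That RNA is complexed with the DNA, which keeps probes out until a mild, titrated DNase I digestion exposes it. The strands in your original biofilms do not shield cytoplasmic rpoS, so there is no reason to digest them.

Go ahead with these steps:

1. Fix, permeabilise and hybridise cells from both carbon sources side by side.
2. Set the spot threshold using scrambled probes and, if available, an rpoS deletion strain.
3. Probe an abundant cellular RNA, such as ssrA, to confirm that permeabilisation is even.
4. Collect z-stacks at fixed settings, outline the cells and measure the signal within each outline. Where spots overlap, divide their summed, background-corrected intensity by that of a single transcript.

Provided the controls behave, keep the cells with no spots in your counts, because expression varies between cells. Compare the conditions across independently grown biofilms.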